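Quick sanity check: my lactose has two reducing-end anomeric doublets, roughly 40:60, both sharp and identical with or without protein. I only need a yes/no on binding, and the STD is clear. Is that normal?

Yes, that's normal. Lactose equilibrates in water to roughly 40% alpha and 60% beta at the reducing glucose. The alpha doublet is near 5.22 ppm with a coupling of about 3.8 Hz, and the beta is near 4.66 ppm with about 8 Hz.

Sharp, unchanged peaks are also expected. With ligand in large excess and weak binding, only a small fraction is bound at any moment, so shifts and linewidths barely move. STD still works because saturation accumulates in the free pool as many molecules visit the site. There is no need to separate the anomers.

A clear STD is a yes, provided lactose alone gives a blank difference spectrum with the same settings. If you haven't run that control, it is the only one I'd add. Judge the result from the ring protons around 3.5 to 4.0 ppm, since the beta doublet sits close to water and can be distorted by suppression.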